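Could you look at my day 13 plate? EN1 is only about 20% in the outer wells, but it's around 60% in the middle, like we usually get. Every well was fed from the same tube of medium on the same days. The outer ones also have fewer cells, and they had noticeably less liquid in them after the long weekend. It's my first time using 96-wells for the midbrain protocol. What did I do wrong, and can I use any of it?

This looks like an edge effect from evaporation, which catches most people on their first 96-well run. Outer wells dry fastest, concentrating salts and everything else in the medium. Osmotic stress would explain the lower cell numbers, and EN1 is sensitive to both density and effective CHIR dose. Your normal middle wells suggest that the cells and medium were fine.

You can use the inner wells. Plot EN1 and nuclear counts by position first, because the second ring can be affected too, especially at the corners. If it matches the centre, keep all 60 inner wells, and otherwise keep the central 32. Exclude whole rings and record why. I wouldn't carry the outer wells forward, since refeeding is unlikely to correct their patterning by day 13. Any condition that sat only on the edge needs repeating.

Next time, seed only the inner 60 wells and fill the outer 36 with 200 to 300 µL of sterile PBS or water, topping up as needed. Give the cells about 200 µL of medium, and spread each condition across different positions. Keep the incubator's water tray full and put the plate towards the back, away from the door. During patterning, avoid going more than 48 hours between feeds, or less if your protocol says so, even if that means moving the start date or asking someone to cover.

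If you need all 96 wells, use a plate with a fillable moat or a gas-permeable seal designed to limit evaporation. Test it over a weekend with medium alone, then compare corner and centre volumes with a pipette, aiming for less than about 5% loss. If even the inner wells lose volume, have the incubator's humidity checked and keep the plate in a vented box with a dish of sterile water.

It also helps to leave the freshly seeded plate level in the hood for 15 to 20 minutes, so the cells settle evenly before warming.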